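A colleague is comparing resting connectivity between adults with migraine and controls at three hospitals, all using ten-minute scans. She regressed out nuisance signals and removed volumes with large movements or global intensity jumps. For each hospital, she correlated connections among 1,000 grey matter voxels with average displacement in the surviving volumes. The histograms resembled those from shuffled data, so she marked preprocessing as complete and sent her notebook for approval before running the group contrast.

Review: The notebook needs a test of data loss before approval. Someone who lies still between bursts of movement can lose a third of the scan and still have an ordinary average displacement. Their connectivity may be noisier or biased without this check noticing.

Rerun the same code, hospital by hospital, using the number of removed volumes and the proportion surviving. With equal scan lengths, these two tests will agree. Calculate the area shared by each observed density and its permutation null, aiming for above 95%, as for displacement.

Should any measure fail, reconsider the denoising and view each person's connectivity histogram, which should peak near zero with a slightly positive mean. Exclude damaged images, irreparable normalisation failures, retention below Q1 − 3 × IQR and motion above Q3 + 3 × IQR, where IQR is the interquartile range. Then recompute everything. A few further exclusions, lowest retention first, may be reasonable, but many would call for different denoising.

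Finish before running the migraine contrast and report both sets of overlaps. Passing will not clear every connection.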